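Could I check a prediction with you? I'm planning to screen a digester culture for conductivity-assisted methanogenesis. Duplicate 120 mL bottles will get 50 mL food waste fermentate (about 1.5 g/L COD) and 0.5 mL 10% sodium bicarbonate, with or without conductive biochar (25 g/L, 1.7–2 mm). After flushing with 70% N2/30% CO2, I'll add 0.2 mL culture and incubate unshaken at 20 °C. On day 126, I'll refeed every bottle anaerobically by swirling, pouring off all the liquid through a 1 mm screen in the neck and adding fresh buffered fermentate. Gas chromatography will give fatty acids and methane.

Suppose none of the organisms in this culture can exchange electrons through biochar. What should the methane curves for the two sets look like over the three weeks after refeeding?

The methane after refeeding depends on which organisms are still in each bottle, so follow the cells. Your 0.2 mL inoculum has 126 days to grow on the first feed. Without char, it ends up mostly suspended or in loose sediment. With char, a substantial share is likely to colonize the 1.25 g of rough, porous granules, which requires no electron exchange.

Extra surface alone might give only a modest advantage, but your refeed magnifies it. Swirling lifts the control's sediment, and cells and small flocs pass through the 1 mm screen, leaving only wall film and drops. The 1.7–2 mm granules stay behind with their biofilm and pore liquid. If roughly 0.5 mL remains in a control, it keeps about 1% of its suspended population. Even a tenth of the cells being attached to char would give that set around ten times as many. Wall growth would narrow the gap but is unlikely to close it, and methanogens and fatty acid oxidizers regrow slowly at 20 °C.

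The granules could also carry over sorbed substrate that later becomes methane. After 126 days, little degradable material should remain, so this is probably minor beside the fresh 75 mg of COD, worth at most about 28 mL of methane. Old headspace methane escapes or is accounted for by your starting measurement.

I would therefore expect the biochar bottles to produce methane sooner and faster, with falling fatty acids, while the controls lag and may stay low for much of the three weeks. That would look just like conductivity-assisted methanogenesis, even though none occurs. To avoid it, refeed with a small volume of concentrated substrate without draining, or pellet the drained cells anaerobically and return them. Also include a nonconductive porous carrier of similar size to control for attachment.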